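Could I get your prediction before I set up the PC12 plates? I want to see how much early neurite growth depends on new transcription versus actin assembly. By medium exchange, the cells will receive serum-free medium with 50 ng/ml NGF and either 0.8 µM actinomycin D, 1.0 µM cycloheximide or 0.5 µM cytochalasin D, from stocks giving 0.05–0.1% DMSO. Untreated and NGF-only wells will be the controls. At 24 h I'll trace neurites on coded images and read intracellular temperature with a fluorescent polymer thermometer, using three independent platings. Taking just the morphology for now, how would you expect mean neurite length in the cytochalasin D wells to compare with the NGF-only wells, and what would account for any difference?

Extending a neurite requires actin assembly to build the filopodia and lamellipodia that initiate it and lead its growth cone. Cytochalasin D caps actin barbed ends, and 0.5 µM is enough to disrupt those structures substantially.

If you saw short neurites and blamed actin wrongly, where would the error have entered? Your untreated and NGF-only wells could both look perfect while missing a solvent effect, since neither contains DMSO. However, 0.05–0.1% is only about 7–14 mM, which PC12 cells generally tolerate well over a day. Appreciable effects on differentiation usually need concentrations nearer 1%, so it is very unlikely to mimic a major block. Adding matching DMSO to the NGF-only wells is tidy, but wouldn't change my prediction.

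The other route would be losing or killing cells, since serum withdrawal and disrupted actin can both weaken attachment. NGF supports survival, though, and the medium exchange is shared by the controls. At this dose I would expect mostly attached, living cells with altered shapes, and wholesale loss would be obvious in your images.

I expect mean neurite length to be markedly lower with cytochalasin D than with NGF alone, with many cells rounded or bearing only stubs, closer to the untreated wells. A few thin, microtubule-supported processes may persist, and the NGF-only neurites will themselves be modest at 24 hours. The difference would reflect impaired actin assembly during neurite initiation and growth cone advance, with little or no contribution from DMSO.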